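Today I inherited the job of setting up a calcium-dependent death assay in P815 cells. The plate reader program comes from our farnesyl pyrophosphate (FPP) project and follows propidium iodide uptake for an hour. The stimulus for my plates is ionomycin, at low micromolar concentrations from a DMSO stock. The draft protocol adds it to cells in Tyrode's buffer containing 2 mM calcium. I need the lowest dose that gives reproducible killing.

I should keep the draft protocol and add ionomycin to cells that are already in calcium. Addition order deserves thought when the ion needed for killing can also take the stimulus out of solution. That is the concern with FPP, which can precipitate in calcium-containing buffer. To spare that lipid, I would give it in saline for 10 minutes before supplying 2 mM CaCl₂.

My stimulus, though, is ionomycin. It has no pyrophosphate group, and at these concentrations its binding to calcium is simply how it carries the ion across membranes. A calcium-free interval would rescue no lost material and would give me another step to time.

So I will suspend the cells in Tyrode's with propidium iodide, take a baseline, add an ionomycin dilution series and start reading at once. Every well gets the same amount of DMSO, including the vehicle controls. After dividing each trace by its baseline, I will choose the lowest dose that reliably separates from vehicle on different days.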